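Glance at a stained ovary from a hybrid fruit fly, and you may declare regions empty that contain germ cells. The standard antibody recognises the marker Vasa from just one parent species, and the youngest cells may show only the other parent's protein.

You could be equally wrong about a pig's Staphylococcus aureus. The usual DNA test for livestock ancestry in the CC398 group knows one farm lineage, and calls a distinct Chinese animal lineage human. In both examples, a negative excludes a single member of a family, and we hear it as excluding them all.

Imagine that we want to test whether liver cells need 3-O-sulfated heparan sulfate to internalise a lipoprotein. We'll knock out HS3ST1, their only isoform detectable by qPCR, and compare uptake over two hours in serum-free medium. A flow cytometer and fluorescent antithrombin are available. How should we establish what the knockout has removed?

You'll be tempted by the antithrombin. But the motifs that it binds are like the one recognised Vasa or the familiar farm lineage, and other 3-O-sulfated motifs go unreported. Depletion would look complete, and normal uptake would seem to rule the modification out.

Cells with no antithrombin signal and no detectable isoform transcripts can still hold around three-quarters of their measured 3-O-sulfate. That number rests on little evidence, so get your own. Purify heparan sulfate from four million cells per genotype, digest with heparin lyases I and II, and quantify disaccharides and tetrasaccharides by LC-MS/MS against carbon-13 standards. Without that measurement, unchanged uptake lets you say only that HS3ST1-dependent, antithrombin-binding sites are dispensable.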